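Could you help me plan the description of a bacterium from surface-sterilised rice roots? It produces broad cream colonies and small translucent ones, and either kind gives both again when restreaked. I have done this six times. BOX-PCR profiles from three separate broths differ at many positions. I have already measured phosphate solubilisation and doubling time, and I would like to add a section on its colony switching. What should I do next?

First, suspend one colony in buffer containing sodium deoxycholate and vortex it at top speed for five minutes. You may have two organisms that travel together across the agar and found colonies jointly, in which case a seventh streak would settle nothing.

Try several dilute concentrations and a tube without detergent. Use a concentration that leaves both types alive, since losing a sensitive partner would imitate purification. Support for this treatment is limited and comes from nodule bacteria, so those tubes are also your check that it suits a rice isolate.

Spread dilutions, incubate for a week or longer, and subculture several colonies of each kind. Check that each line keeps one appearance and one BOX-PCR profile across three independent cultures. Identify the lines by 16S and housekeeping genes, comparing profiles even if the species names agree.

Stable, genetically different lines are separate strains, and each needs fresh phosphate and growth measurements. Consider switching if the types match genetically, especially if dispersed cells regenerate both. Meanwhile, report purity as unresolved.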